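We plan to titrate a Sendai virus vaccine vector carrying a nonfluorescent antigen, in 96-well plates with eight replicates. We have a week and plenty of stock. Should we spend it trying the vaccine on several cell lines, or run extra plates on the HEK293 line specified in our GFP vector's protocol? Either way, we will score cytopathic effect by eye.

Best answer: Your score depends on a downstream reaction that infection needn't produce. Any test like that loses the positives which stop short of the reaction. T cells, for instance, can recognise normal cells and discharge their granules while making almost no TNFα, probably because the cytokine needs a stronger stimulus. Measure only TNFα and you miss the recognition.

Visible damage is your TNFα. If the vaccine infects quietly, extra plates will just repeat an underestimate, and you may reject a good lot.

This happens with LaSota Newcastle disease vectors. A GFP construct reads adequately on HEK293, yet a vaccine construct may only round isolated cells, and DF-1 may show nothing. Those vectors should be titrated on adherent Vero in serum-free VP-SFM, scoring aggregates and monolayer disruption.

Sendai may rank cells differently, so compare lines. Put one stock of the actual vaccine on triplicate plates, include Vero in VP-SFM, and read on days 4 and 7. Choose the cell and medium pairing with clear, early damage, the highest titre and healthy mocks.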